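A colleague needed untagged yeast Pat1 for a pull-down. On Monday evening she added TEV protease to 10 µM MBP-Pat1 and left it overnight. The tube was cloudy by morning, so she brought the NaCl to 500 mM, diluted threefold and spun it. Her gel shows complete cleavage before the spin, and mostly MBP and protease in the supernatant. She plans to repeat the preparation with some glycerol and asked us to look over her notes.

Her Pat1 is probably in the pellet, and glycerol is unlikely to save it. Pat1 condensates resist both salt and glycerol, and they form below 1 µM, so dilution to about 3 µM offers little. They do dissolve in arginine, but need more after a day than after an hour. The overnight wait therefore made recovery harder.

She should keep the remaining stock tagged and cleave small aliquots at 10 µM, near pH 7.5. Within an hour of clouding, she should add pH-adjusted arginine to 0, 50, 100, 250, 500 and 750 mM, with protein concentration matched and salt and glycerol controls alongside. After microscopy and a spin, she should divide each supernatant's Pat1 band by that from an equal unspun volume. The lowest dose giving nearly 1 is her choice.

She can then cleave in that dose, provided TEV still works, and keep it in later buffers. These doses are only starting points, and clearing does not prove folding, so she should compare binding with Pat1 that never condensed.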